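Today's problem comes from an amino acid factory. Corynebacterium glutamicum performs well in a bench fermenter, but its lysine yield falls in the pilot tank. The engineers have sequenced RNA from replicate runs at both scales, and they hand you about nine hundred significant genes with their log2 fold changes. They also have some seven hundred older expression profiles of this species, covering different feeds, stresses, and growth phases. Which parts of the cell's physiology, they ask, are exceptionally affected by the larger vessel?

You may want to put the biggest changes on top. But which is more surprising, a doubling in a gene that hardly ever moves, or an eightfold rise in one that jumps whenever anything happens? We call that habitual range transcriptional plasticity, or TP. Raw rankings favor the jumpy genes, and statistics built on replicate noise do not model that range.

Those older profiles let us measure it. Clean them first. Exclude genes shorter than 150 bases, apply trimmed mean of M-values normalization, and convert to reads per kilobase per million, or RPKM. Remove genes silent in more than 1% of samples or in the bottom 1% for Shannon diversity, and samples with more than 5% of genes silent. Now plot each gene's standard deviation of log2(RPKM + 1) against its mean. Draw a degree-one LOESS curve with span 0.7. Add each residual to the average fitted value, and you have TP.

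Here comes the step that matters most. Take genes with a TP and adjusted P below 0.05, and split them into up and down. Writing LFC for log2 fold change, fit log10|LFC| against log10(TP) in each group, using degree-one LOESS with span 0.5. Call the residual e and the group's mean fitted value m. Your score is sign(LFC) × (10^e + 10^m). It rewards moving further than plasticity predicts.

Sort from high to low, run preranked enrichment, and repeat with those genes' raw LFC. At adjusted P below 0.1, mark pathways as gained, lost, or consistent. Gains should lean toward constrained genes. Losses should lean toward plastic ones, which may still be responding.

How do you check it? The Spearman correlation between TP and score magnitude should go from positive to about zero, and regulons should look more uniform. Revisit the span if a trend survives. With no initial correlation, or too few significant genes, leave the fold changes alone.

Finally, pathway validation comes from just one species, and an advantage over Wald ranking is untested. Show the engineers both rankings, and verify new leads, perhaps by measuring metabolites.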